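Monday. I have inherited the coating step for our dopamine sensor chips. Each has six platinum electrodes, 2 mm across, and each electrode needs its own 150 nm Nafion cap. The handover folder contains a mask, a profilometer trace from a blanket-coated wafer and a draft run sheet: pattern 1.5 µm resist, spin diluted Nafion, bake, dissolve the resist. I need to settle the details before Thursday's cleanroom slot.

The draft allows ten times the cap thickness, but what does the resist actually meet? It meets liquid. Dividing 150 nm by a solids volume fraction of about 0.003 gives me 50 µm. A 1.5 µm step would plausibly stay covered until late in drying, leaving a sheet that could take my caps with it. I want walls that emerge while the dispersion can still separate into pools.

So my main change is to use 15–20 µm of AZ 4620. I will mix one part 5% Nafion with five parts isopropanol, spin at 750–1000 rpm for 3–10 seconds, and cure for 20 minutes in a 120 °C convection oven.

A coupon goes first, to confirm that the baked resist strips and to settle solvent, soak time and agitation. I will count lost or joined caps, profile for rims and measure thickness on the caps themselves, since wells may hold more than that blanket wafer did. If Nafion bridges the walls, I will deposit less. With only one laboratory's experience behind the recipe, I need those checks.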